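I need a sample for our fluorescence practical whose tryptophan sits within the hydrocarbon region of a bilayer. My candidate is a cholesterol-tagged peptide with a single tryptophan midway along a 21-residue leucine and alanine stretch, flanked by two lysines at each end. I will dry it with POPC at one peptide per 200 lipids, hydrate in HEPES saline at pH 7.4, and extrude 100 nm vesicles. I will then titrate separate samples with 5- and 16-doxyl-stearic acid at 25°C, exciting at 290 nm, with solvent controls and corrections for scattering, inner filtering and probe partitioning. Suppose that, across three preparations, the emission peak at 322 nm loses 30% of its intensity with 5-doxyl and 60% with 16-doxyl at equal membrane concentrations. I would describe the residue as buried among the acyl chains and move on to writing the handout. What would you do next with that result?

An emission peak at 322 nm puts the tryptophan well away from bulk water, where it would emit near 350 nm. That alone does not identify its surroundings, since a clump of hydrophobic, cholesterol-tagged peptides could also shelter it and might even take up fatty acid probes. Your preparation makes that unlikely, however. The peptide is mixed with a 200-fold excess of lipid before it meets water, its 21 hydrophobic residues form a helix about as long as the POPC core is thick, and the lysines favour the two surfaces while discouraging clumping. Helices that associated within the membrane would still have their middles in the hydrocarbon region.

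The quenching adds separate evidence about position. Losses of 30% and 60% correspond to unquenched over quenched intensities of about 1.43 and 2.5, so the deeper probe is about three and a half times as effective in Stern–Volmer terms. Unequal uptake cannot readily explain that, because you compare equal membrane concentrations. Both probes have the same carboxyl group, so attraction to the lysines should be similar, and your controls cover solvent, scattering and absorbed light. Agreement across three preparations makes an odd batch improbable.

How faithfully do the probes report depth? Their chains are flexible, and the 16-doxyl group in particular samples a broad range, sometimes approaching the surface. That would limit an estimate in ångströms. It also means that I would not rest the assignment on which probe wins. For lipid-anchored peptides, it has been found experimentally that a tryptophan left in the water can respond to 16-doxyl while ignoring 5-doxyl, although the examples are few and chain bending is only the probable explanation. The signs of that situation are emission near 350 nm and little or no response to the shallow probe.

Your result would show neither sign. The peak is at 322 nm, and 5-doxyl removes nearly a third of it. Nor does your peptide depend on its tag to reach the membrane, since the tryptophan sits in the middle of a leucine and alanine stretch that has every reason to insert by itself. Your description does not require the residue to lie exactly at the centre, or the helix to point in a particular direction.

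Taken together, those facts are enough for me to stop experimenting, because further measurements would only refine a depth that your practical does not need. Describe the residue as buried among the acyl chains and prepare the handout, using your three preparations as the example data.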